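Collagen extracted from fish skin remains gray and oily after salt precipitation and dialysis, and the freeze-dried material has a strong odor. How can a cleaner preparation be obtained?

The likeliest cause is fat and pigment carried over from the skin. Both precipitate with collagen and survive dialysis, and oxidized fish oil causes much of the odor. They are best removed before precipitation, with all aqueous steps at about 4 °C.

1. Start with fresh or promptly frozen skin, rejecting any that smells rancid. Scrape off flesh, fat and as much of the dark surface layer as possible, then cut it into small pieces.

2. Stir in 0.1 M NaOH at 10 to 20 mL per gram for 6 to 24 hours, changing it several times, to remove other proteins and loosen pigment. Wash until neutral.

3. Defat in 10% butanol at the same ratio for 24 to 48 hours, changing it every 8 to 12 hours, then wash thoroughly.

4. Extract in 0.5 M acetic acid for 48 hours. Stir gently, since blending emulsifies fat and disperses pigment.

5. Centrifuge at about 20,000 g for 30 to 60 minutes. Collect the middle layer, avoiding the floating fat and dark pellet, and repeat or filter until clear. Dilute viscous extracts with cold acid first, as fine pigment otherwise barely settles.

6. Precipitate with 0.9 M NaCl, redissolve in acid, clarify and precipitate again. Dialyze against 0.1 M acetic acid and then water, freeze-dry, and store sealed at -20 °C.

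To see whether the existing batch can be rescued, dissolve a little at 1 to 2 mg/mL and centrifuge as above. A dark pellet indicates pigment, while a surface film indicates fat. If the liquid clears, reprecipitate it. Persistent rancidity is a reason to start again.

If very dark skin still gives gray collagen, trial 0.5 to 1% hydrogen peroxide in cold, dilute alkali before extraction. This can damage collagen, so compare SDS-PAGE patterns and denaturation temperature with an untreated sample. Pale belly skin or a leaner species is the gentler alternative.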